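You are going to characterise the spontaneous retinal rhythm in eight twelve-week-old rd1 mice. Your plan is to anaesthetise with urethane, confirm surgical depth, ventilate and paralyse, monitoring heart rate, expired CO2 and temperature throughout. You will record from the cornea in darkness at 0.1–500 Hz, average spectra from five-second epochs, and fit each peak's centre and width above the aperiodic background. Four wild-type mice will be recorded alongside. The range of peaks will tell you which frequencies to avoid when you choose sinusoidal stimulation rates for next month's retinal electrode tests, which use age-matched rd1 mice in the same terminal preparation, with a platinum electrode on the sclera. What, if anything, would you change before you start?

The purpose here is to learn which frequencies will already be present when I test the electrodes. Urethane may shift the retinal rhythm, and age certainly could, but next month's animals share both, so neither undermines the choice of stimulation rates. Five-second epochs give 0.2 Hz resolution, which is ample for a rhythm I expect somewhere between a few hertz and about fifteen. The passband is generous too.

Paralysis should remove eye movements and most muscle activity. It leaves the heartbeat and the ventilator, however, and a mouse heart beating 480 to 600 times a minute sits at 8 to 10 Hz. Electrical pickup or ocular pulsation could therefore make a peak just where I expect the retinal one. A drifting heart rate would broaden it into something convincingly biological, and fitting the aperiodic background would not remove it.

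Would the wild types expose that? They would if their artefacts were the same, but the groups may differ in heart rate, genetic background and electrode contact as well as in retinal health. With four controls, a peak found only in rd1 would be suggestive without being decisive. Fortunately, I am already monitoring the heart, and the ventilator rate is known, so its harmonics are easy to recognise.

Moving from cornea to sclera could change amplitudes, but should not move the frequency of the underlying oscillator. I would be more cautious about a flat corneal spectrum, since patches of retina oscillating out of phase could cancel. Any cardiac peak is still worth avoiding next month, although it would follow each animal's pulse.

I would go ahead with the same animals, preparation and analysis, with one small addition: saving the ECG waveform on the same clock as the corneal signal. Before calling a peak retinal, I would check that it survives subtraction of the heartbeat-locked component. I am fairly confident that this will give a usable range to avoid, provided the rhythm is visible at the cornea.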